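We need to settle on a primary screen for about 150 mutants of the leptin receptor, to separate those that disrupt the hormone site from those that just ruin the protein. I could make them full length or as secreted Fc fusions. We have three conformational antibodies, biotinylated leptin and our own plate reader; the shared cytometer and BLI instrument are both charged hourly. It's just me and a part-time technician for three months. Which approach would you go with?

I would make secreted Fc fusions and screen the supernatants by ELISA. You avoid purification and hourly charges, and secretion is itself a useful folding filter. The Fc also lets you capture and quantify every mutant the same way.

- Spend the first two or three weeks validating the wild-type ectodomain fusion, a known binding mutant and a misfolded control, such as a structural disulfide mutant. Cloning will be your bottleneck, so outsource it if you can.
- Transfect HEK293T cells in 24-well plates with about 0.5 µg DNA per well, and harvest after three or four days. Use serum-free or low-IgG medium and two independent transfections.
- Quantify each fusion by Fc ELISA, then capture matched amounts on wells coated with anti-Fc at about 2 µg/mL.
- Probe parallel wells with each conformational antibody, a noncompeting anti-Fc and biotinylated leptin. Use leptin near its wild-type EC50 and at ten times that, since saturation hides moderate defects. Put wild type and mock supernatant on every plate.

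Normalize each signal to captured Fc, then to wild type. As starting cutoffs, leptin binding below 30% with all three antibodies above 70% marks a hormone-site candidate. Poor secretion or loss of several epitopes suggests a ruined protein, while loss of just one suggests that you hit that epitope.

During the pilot, check whether the antibodies compete with leptin or each other, because one that overlaps the hormone site could make your best hits look misfolded. Find out which domains they bind too, since one domain can unfold while its neighbors stay intact. Block with BSA, as milk contains biotin.

Save BLI for the best 15 to 20 mutants, with the fusion on the sensor and leptin in solution, and confirm those in full-length receptor by cytometry and a STAT3 reporter. I would make cytometry the primary screen only if the wild-type fusion secretes or binds poorly. If you also care about mutants that bind but cannot signal, those need the full-length reporter assay.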